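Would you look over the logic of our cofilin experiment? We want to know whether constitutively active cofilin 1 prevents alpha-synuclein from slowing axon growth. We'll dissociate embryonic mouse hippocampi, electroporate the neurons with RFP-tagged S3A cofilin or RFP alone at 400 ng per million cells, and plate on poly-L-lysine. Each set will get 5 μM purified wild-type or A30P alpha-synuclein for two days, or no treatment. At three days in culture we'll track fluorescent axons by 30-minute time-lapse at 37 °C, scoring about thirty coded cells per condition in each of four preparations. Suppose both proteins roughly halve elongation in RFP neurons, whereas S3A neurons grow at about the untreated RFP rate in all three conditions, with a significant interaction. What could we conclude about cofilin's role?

Let's first ask whether electroporation could blunt the response to alpha-synuclein and imitate a rescue. It would have to remove almost the whole defect, and do so only in the S3A group. Our RFP neurons receive the same procedure and DNA dose, yet both proteins still halve their elongation, so electroporation itself cannot explain the protection.

Next, could S3A just accelerate every axon, offsetting an unrelated inhibition? We would then expect untreated S3A neurons to outgrow untreated RFP neurons, and alpha-synuclein still to slow them. Instead, the baselines match and the slowing disappears, with a significant interaction supporting that difference in response.

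We can therefore conclude that constitutively active cofilin 1 prevents the slowing of axon elongation by both wild-type and A30P alpha-synuclein under these conditions, without appreciably changing basal growth. Because S3A cannot be inhibited by phosphorylation at serine 3, this fits a model in which alpha-synuclein slows growth by inactivating cofilin and reducing actin turnover. Active cofilin could also compensate for an actin defect arising another way, so we would measure endogenous phospho-cofilin relative to total cofilin before claiming that mechanism. The protection itself stands on this design.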